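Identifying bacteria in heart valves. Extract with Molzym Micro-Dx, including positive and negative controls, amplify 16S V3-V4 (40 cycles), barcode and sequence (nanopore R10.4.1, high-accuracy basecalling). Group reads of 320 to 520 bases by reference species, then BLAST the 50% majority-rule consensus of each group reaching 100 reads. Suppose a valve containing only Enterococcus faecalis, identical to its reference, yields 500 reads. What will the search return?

Identification by 16S sequencing was established on cultured isolates, which supply abundant DNA from one organism with little competing template. An infected valve may likewise hold one organism, but most of its DNA is human. Forty cycles can therefore bring up off-target host products and reagent contaminants. Micro-Dx depletes host DNA before bacterial lysis, however, and grouping by reference keeps unrelated reads out of the enterococcal consensus. Even if 500 were the total before filtering, more than four fifths would have to be lost for the group to miss the threshold. That is unlikely for a successfully amplified infected valve, and the product, roughly 465 bases with primers, fits the length window after normal adapter and barcode trimming.

A majority consensus also relies on the reads sharing one underlying sequence, with errors in the minority at each position. This material meets those conditions. The organism matches its reference, and PCR products lack the native methylation that can cause systematic nanopore miscalls. With read errors of roughly a few percent, a wrong consensus base would require about half of several hundred reads to share a mistake. A homopolymer might occasionally cost one base, but that would lower identity by only about 0.2 percentage points.

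Finally, a short fragment must retain enough variation to name the species. V3-V4 resolves some enterococci poorly, particularly E. faecium and close relatives such as E. durans and E. hirae. E. faecalis lies outside that cluster and differs from the other common clinical enterococci at multiple positions, so an isolated consensus error would not redirect the match.

The search should return Enterococcus faecalis as the best species match, at or very near 100% identity across essentially the whole consensus. A broad database will probably show many tied E. faecalis strains and some unnamed or uncultured entries, which do not alter the identification.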